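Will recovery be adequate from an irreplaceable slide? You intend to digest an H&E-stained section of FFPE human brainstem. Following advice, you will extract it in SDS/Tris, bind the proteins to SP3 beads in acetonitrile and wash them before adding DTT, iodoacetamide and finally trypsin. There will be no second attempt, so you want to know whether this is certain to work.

The customary order, with reduction and alkylation in the lysate, sacrifices up to 80% of the peptide from such sections. Your order restores yield to about that of unstained brain, and this holds for the reagents you list. A different staining recipe still deserves a check. Stain an expendable section the same way, and run it and an unstained neighbor through both orders. Measure peptide recovered per amount of tissue, as identification counts at equal loading mask the loss. Once stained and unstained yields agree with clean-up first, proceed as planned.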